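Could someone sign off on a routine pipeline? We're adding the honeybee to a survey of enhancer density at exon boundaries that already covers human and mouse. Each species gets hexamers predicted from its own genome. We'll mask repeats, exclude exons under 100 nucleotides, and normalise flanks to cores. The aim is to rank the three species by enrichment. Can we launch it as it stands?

Best answer. I'd wait, because every entrant in your ranking is marked by a different examiner. Independently predicted references can each go astray in their own way, and the ranking then partly orders their errors.

The bee list is your unknown. If it favours sequence that is rare near bee boundaries, the bee could come last for no biological reason, whatever the core normalisation. That is only a possibility, but there is a precedent for distrusting a species' own list. Zebrafish boundaries closely resemble mammalian ones, yet its RESCUE-ESE hexamers are mostly C-rich and A-poor and favour amino acids avoided there, probably masking enrichment.

Before launching, compare each list's base composition with coding sequence and verified enhancers. Then get motif-free slopes of amino acid frequency against distance, at each exon end separately. Their rank correlation with representation in the list should be negative.

Also correlate bee slopes with mammalian slopes, because the remedy depends on it. If the trends themselves differ, as at nematode 5′ exon ends, don't borrow mammalian motifs. If they agree and the bee list shows odd composition and a reversed sign, validate a common set and scan all three species with that.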